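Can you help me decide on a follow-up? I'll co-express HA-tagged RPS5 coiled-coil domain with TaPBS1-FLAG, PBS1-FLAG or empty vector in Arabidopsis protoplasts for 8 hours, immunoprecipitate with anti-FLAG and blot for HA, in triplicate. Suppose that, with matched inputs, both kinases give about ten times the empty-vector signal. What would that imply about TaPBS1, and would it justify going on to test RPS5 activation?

The comparison turns on what the empty-vector sample lacks. It contains the same HA-tagged domain, antibody and beads, so sticking to those is accounted for. However, it lacks the FLAG tag as well as the kinase, so binding to the tag would not cancel and could make both baits look alike.

For that to explain a tenfold enrichment, the coiled-coil would have to grip a short, acidic peptide through the washes, even though that peptide is what the antibody is holding. That is unlikely. The RPS5 coiled-coil is also already known to associate with Arabidopsis PBS1, so your positive control is behaving as expected, and similar behaviour from a close wheat homologue is the simpler explanation. An unrelated FLAG-tagged protein would be a reasonable extra lane, but I wouldn't delay for it.

The other difference is that the two baits may be captured with different efficiencies despite matched inputs. A twofold difference would upset a claim of equal affinity, but it would not erase either enrichment over background.

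The result would imply that TaPBS1 associates with the RPS5 coiled-coil domain in plant cells, much as PBS1 does, although not necessarily directly. Yes, that justifies testing activation, which is a separate question because it requires cleavage by AvrPphB and recognition of the cleaved kinase by full-length RPS5. Co-express those with TaPBS1 in a system without functional PBS1 that RPS5 can recognise, and measure both cleavage and cell death, using Arabidopsis PBS1, no added kinase and inactive protease as controls.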